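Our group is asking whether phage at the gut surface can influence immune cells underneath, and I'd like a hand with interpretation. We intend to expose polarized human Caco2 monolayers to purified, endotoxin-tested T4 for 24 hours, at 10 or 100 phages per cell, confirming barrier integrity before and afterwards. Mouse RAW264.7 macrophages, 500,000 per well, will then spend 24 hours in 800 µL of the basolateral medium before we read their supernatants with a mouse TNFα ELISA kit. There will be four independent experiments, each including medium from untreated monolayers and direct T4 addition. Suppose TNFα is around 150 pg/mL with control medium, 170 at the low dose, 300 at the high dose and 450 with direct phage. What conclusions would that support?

Provided the pattern is consistent across your four experiments, it supports the conclusion that exposing the apical side of an intact epithelium to T4 makes the basolateral medium more stimulatory to macrophages. The high dose doubles TNFα output. The low dose gives only about a 13% rise, which I would not call an effect unless the replicates are unusually tight. Direct addition triples output, showing that the macrophages also respond to the preparation without an epithelium.

Since you transfer conditioned medium, it is natural to wonder whether the extra TNFα came from the Caco2 cells. For that to explain the result, they would have to release enough to read as an extra 150 pg/mL in your assay. But their TNFα is human, and mouse TNFα sandwich kits generally have negligible cross-reactivity with it. Caco2 cells also secrete little TNFα, whereas RAW264.7 cells readily make these amounts. You can attribute the signal to the macrophages. Any human cytokine that prompted them to make mouse TNFα would be part of the communication you are studying.

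The barrier measurements argue against gross leakage, the endotoxin testing makes contamination an unlikely explanation if levels were low, and medium from untreated monolayers accounts for ordinary epithelial conditioning. Analyse the results with each independent experiment as the unit, comparing each dose with its matched control.

The active ingredient could be phage that crossed the cells, mediators released by the epithelium, or both, and your question does not depend on which. Likewise, 300 versus 450 pg/mL is not a measure of transport efficiency, because the macrophages receive different exposures in those conditions.

You could reasonably write that, in this culture model, apical T4 at 100 phages per cell acts across an intact intestinal epithelial monolayer to increase macrophage TNFα secretion about twofold, with little or no effect at 10 phages per cell.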